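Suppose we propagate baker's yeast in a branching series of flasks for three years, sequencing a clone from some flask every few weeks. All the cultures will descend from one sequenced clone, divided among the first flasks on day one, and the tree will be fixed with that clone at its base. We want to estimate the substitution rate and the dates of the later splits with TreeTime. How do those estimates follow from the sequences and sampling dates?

Mutations accumulate along each line of descent, so under a strict clock, expected root-to-tip distance equals rate × (sampling date − root date). Likewise, each branch's expected length is the rate times its duration, which lets the dated tips calibrate the splits.

Those distances depend on the root. When TreeTime must find it by regression, it can misplace it and fail diagnostics despite a correct clock. Here the founding clone is the root, so no search occurs. Run TreeTime with `--keep-root`, let it estimate the rate, and run posterior predictive and residual checks as usual.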